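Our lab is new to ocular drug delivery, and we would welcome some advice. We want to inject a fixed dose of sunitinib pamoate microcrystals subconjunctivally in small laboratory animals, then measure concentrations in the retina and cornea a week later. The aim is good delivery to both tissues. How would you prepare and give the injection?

In rats or rabbits, design the preparation around a 5 µL injection. It is tempting to add vehicle and bathe more of the eye, but a much larger bleb cuts one-week retinal levels by a factor of roughly 5 to 20. In rat cornea, expect to lose about two-thirds.

Check first that the dose fits. Volume equals drug mass divided by the product of loading fraction and solids concentration. Thus 200 µg at 50% loading and 80 mg/mL takes 5 µL, whereas 7% loading needs about seven times as much.

For the vehicle, use saline containing 0.5% methylcellulose and 0.04% polysorbate 80. Add the crystals at the last moment, since polysorbate can alter them within a day, and deliver through a 27-gauge needle.

The advantage is established at one week in albino rat and rabbit retina and in rat cornea. For pigmented animals or another species, first compare small and usual volumes with matched drug and excipient masses, and choose by day-7 tissue levels. For albino rats or rabbits, go straight to 5 µL.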